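When an incidental trait feeds a score, groups that differ in that trait seem to differ in merit. Brain images smoothed within anatomical boundaries, for example, undergo less averaging than those smoothed freely at the same width. A score that dislikes averaging then rewards the boundaries, even if anatomy contributes nothing.

**Worked case.**

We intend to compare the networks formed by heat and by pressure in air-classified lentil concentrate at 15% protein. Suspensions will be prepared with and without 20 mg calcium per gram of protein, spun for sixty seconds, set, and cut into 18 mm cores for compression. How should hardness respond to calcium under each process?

These treatments also differ in something that the score detects but the question ignores. Freedom from voids raises hardness, much as lighter averaging raises the imaging score. Expect calcium to harden the pressure-set gels and soften the heated ones, falsely suggesting opposite effects on the network.

Calcium can leave the suspension weakly gelled, so air survives the spin. Pressure compresses the bubbles, but heat coarsens them, probably making cores fail more easily. Measure the storage modulus of all four gels within the linear strain range, and photograph their cut faces. Accept reinforcement where modulus and hardness rise together. Where only hardness drops and voids enlarge, suspect the voids.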